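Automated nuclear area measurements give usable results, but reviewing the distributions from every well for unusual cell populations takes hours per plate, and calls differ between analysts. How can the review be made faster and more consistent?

Score each well automatically against its plate's controls, and have analysts review only the flagged ones.

Using log nuclear area, calculate each well's median, interquartile range and fractions below and above the negative controls' 1st and 99th percentiles. The tail fractions catch subpopulations that averages miss, Hartigan's dip statistic picks up split peaks, and a Wasserstein distance from the controls covers other shape changes. Start by flagging scores over three robust standard deviations from the control wells, listing wells with under about 200 nuclei separately. Avoid p-values, which make trivial differences significant with thousands of cells.

Tune the thresholds on two or three plates labelled by consensus, then lock them. Show each flagged histogram over the control, with image thumbnails to expose segmentation errors, and give analysts fixed categories with examples. Have everyone use the same finely binned histograms, since some default violin plots smooth two close peaks into one. Spot-check 5% of unflagged wells for misses.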